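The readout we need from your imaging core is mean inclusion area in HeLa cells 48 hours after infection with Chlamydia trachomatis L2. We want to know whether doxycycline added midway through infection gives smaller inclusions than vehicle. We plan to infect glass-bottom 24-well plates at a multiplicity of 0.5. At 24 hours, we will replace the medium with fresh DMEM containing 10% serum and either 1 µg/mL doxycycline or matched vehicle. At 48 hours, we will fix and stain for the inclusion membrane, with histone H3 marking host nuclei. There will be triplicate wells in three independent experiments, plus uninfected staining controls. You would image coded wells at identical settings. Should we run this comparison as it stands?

The comparison requires that inclusions still have room to grow when the drug arrives. At 24 hours, L2 inclusions are established but normally expand substantially over the following day. Doxycycline at 1 µg/mL is well above typical inhibitory concentrations, and binding by 10% serum should not remove that margin. Treated inclusions need only grow less than controls to give a difference.

The next requirement is that their boundaries remain measurable. Doxycycline blocks bacterial protein synthesis, so a bacterial inclusion membrane marker could stain more weakly. However, the commonly used Inc proteins are already in the membrane by 24 hours, and area depends on locating an outline rather than on its brightness. The same timing limits concern about failed fusion producing several small inclusions, since fusion is largely accomplished by then. At a multiplicity of 0.5, roughly three quarters of infected cells also receive only one infectious particle.

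By 48 hours, some vehicle inclusions may have been lost through lysis or extrusion. Losing the largest would narrow the difference, but is unlikely to erase a full day of growth. Any secondary infections would be only hours old and scarcely resolvable as inclusions. Host toxicity is also an unlikely explanation for smaller inclusions, because this concentration is well below that which kills HeLa cells over a day.

Both groups receive fresh medium, so feeding is matched. Uninfected controls reveal nonspecific staining, histone H3 distinguishes host nuclei from inclusions, and coded wells with identical settings limit measurement bias. Three independent experiments provide reasonable replication for the large effect expected.

None of these risks undermines a comparison of mean inclusion area at 48 hours. The experiment should be run as it stands.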